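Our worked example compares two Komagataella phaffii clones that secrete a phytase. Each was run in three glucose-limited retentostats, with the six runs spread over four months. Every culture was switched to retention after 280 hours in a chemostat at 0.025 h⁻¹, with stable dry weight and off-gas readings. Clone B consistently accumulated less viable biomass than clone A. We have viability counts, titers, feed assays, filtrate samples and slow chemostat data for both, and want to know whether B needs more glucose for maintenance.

Such a comparison can mislead when some cultures have spent longer in the preceding slow chemostat, which can raise later maintenance and lower viability even after steady state. Here every culture had 0.025 × 280 = 7 volume changes. The phase was both limited and matched, so its length does not explain the gap, and the usual analysis applies.

1. Check the feed assays, pump records and filtrates. A weak feed or a leaking filter lowers biomass and can be mistaken for higher maintenance.

2. Multiply each dry weight by its viable fraction. The filter retains dead cells, and counting them as consumers would understate uptake per living cell.

3. Calculate the specific rates. With negligible residual glucose, uptake qS is D × CS divided by viable biomass, where D is perfusion rate and CS is feed glucose concentration. Growth rate μ is the rate of total biomass accumulation divided by viable biomass, which includes growth that replaces dying cells. Obtain production rate qP from the titers, including product leaving in the filtrate.

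4. Establish reference parameters for each clone. Regress its chemostat values of qS − qP/YPS against μ in moving windows of three dilution rates, where YPS is maximum product yield. Use the range where the estimates stabilize, because parameters from faster growth may not apply. The slope is the reciprocal of maximum biomass yield, YXS.

5. Fit maintenance, mS, to each run's biomass accumulation using qS = μ/YXS + mS + qP/YPS. Individual fits reveal the variation between replicates.

6. Compare each curve with its chemostat prediction to catch inconsistencies. With little production or death, viable biomass should approach D × CS/mS.

7. Compare the three estimates for A with the three for B. If the equipment checks pass and B is higher by more than replicate variation explains, report that B needs more maintenance glucose under these conditions.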